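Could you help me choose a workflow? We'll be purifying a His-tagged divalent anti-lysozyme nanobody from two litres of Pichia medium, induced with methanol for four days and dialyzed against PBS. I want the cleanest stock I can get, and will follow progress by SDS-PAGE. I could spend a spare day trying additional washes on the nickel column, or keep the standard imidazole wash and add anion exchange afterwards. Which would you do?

The usual concern is that yeast medium interferes with nickel binding, but your dialysis takes care of that. I am more interested in your choosing between methods with a readout that sees only polypeptides. A second column is good at removing things that move independently of the product. Something stuck to the product may accompany it through both columns, while the lanes look excellent throughout.

Methanol-induced Pichia supplies such a passenger, a yellow pigment that probably grips the nanobody by hydrophobic, ionic and hydrogen bonds together. It stays on through anion exchange, so you could spend your day, lose some yield, and approve a stock that is still colored.

I would work on the washes, though the one you need is hard to guess. The pigment resists 1 M NaCl and Triton X-100, and Empigen helps only a little. LDAO takes it off without noticeable protein loss, although experience is limited to a few related nanobodies.

Make everything in 20 mM Tris, 150 mM NaCl, pH 8.0. After 20 column volumes with 20 mM imidazole, apply 20 with 1% LDAO, rinse with 30 of plain buffer, and elute with 300 mM imidazole. Use the spare day to try two small portions, with and without LDAO. Scale up if the treated one binds lysozyme equally well and has no absorbance between 350 and 500 nm.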